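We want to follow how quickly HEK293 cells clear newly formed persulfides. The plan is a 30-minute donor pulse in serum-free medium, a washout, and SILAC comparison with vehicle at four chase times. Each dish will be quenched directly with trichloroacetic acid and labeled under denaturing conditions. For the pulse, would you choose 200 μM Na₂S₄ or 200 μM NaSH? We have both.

Best answer: People will worry about enzymes continuing to remove persulfides during harvest, but your acid quench stops them.

Look instead at the assumption that the pulse loads anything. If a precursor can only act after some further chemistry, a short exposure may end before much product exists, leaving nothing to chase. With NaSH, either the sulfide or the thiol must first be oxidized, and that probably limits loading. You would still recover plenty of basal persulfides, and might read their unchanging ratios as very slow clearance.

Choose Na₂S₄, which reacts with reduced thiols directly. At your dose and time it raises most quantified sites in HEK293 cells, whereas NaSH can raise almost none. That isn't universal: sulfide salts do increase total signal in some other labs' cells over 1 to 24 hours, and the reason for the difference hasn't been tested.

So check the start of the chase before collecting the rest. Compare both donors with vehicle at time zero, dividing each ratio by the median for non-cysteine peptides in the unenriched input. Na₂S₄ serves as the positive control and should shift most peptides at least 1.3-fold. Fit clearance curves only to sites that begin clearly elevated.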